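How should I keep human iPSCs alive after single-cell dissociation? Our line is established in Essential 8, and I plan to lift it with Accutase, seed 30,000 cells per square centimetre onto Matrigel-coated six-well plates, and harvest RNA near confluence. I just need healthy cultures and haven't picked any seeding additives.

Best answer: Dissociated cells in a bare-bones medium do raise a question, since a recipe that sustains comfortable cells may fall short for vulnerable ones and make them seem poor growers. When single cells are scattered sparsely inside Matrigel in Essential 8, they can die despite Y-27632, and adding 1% albumin can bring survival up to CloneR levels. Reports conflict, so people doing that should test it in their line.

That concern involves cells stranded far apart within a gel. Yours will attach to a coated surface at ordinary passaging density, with neighbours close by. For such flat cultures, Essential 8 with a ROCK inhibitor is well-established practice.

Add 10 µM Y-27632, spread the cells evenly, and change to plain Essential 8 after about 24 hours. Then feed daily until you harvest.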